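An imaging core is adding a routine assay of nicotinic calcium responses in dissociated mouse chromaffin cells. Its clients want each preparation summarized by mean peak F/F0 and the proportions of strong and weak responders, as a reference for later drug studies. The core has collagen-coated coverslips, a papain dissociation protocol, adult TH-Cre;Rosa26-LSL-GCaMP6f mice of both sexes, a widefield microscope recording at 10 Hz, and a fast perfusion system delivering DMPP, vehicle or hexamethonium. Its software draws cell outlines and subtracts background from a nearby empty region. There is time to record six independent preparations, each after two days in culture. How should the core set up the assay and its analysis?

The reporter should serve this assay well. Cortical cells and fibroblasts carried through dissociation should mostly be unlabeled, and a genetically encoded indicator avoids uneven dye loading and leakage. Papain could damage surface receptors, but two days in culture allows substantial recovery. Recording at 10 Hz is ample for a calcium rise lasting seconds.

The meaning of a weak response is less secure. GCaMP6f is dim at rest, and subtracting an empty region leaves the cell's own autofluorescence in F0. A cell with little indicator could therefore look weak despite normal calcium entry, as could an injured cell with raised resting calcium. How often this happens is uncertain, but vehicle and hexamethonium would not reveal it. What measurement would separate those explanations? Simply requiring a response to potassium would not, because a healthy, dim cell could pass and still give a small ratio. Resting brightness is more informative, since the two explanations predict opposite things. Scarce indicator should give a dim baseline with normal response timing, whereas raised calcium should give a bright one. If indicator supplies only a tenth of F0, a true elevenfold rise reads as twofold, which is enough to create a weak class.

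The core should record baseline, vehicle and a fixed DMPP pulse, followed by hexamethonium block, at identical imaging settings in all six preparations. It should plot each cell's peak F/F0 against its background-subtracted baseline, with time to peak and half-width alongside. If small ratios gather among dim cells with ordinary kinetics, they should be described as consistent with low expression. Clients should receive counts and mean amplitudes separately by brightness group for each preparation, with strong and weak proportions assigned only where amplitude no longer rises with brightness.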